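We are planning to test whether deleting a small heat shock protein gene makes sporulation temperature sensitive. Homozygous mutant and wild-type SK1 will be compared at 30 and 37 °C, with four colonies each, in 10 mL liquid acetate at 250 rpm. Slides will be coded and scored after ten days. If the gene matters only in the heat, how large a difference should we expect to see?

Your comparison needs the reference strain to perform well under a nearly limiting stress. How much stress a cell tolerates can depend on the way it is cultured, and if the setup itself defeats the reference, there is little room for anything to do worse.

In liquid at 37 °C, even wild-type SK1 manages only about 5% sporulation. The gap could therefore be a few percentage points at most. You might dismiss an important gene, or decide that the temperature is too high for any meiosis.

That low ceiling comes with the liquid protocol. On acetate agar the wild type reaches roughly 90% at the same temperature, though the reason hasn't been identified. Keep 37 °C and move all four groups to plates. Grow each colony overnight in 5 mL YPD at 30 °C, skip acetate pregrowth, resuspend in 450 µL water and spread 150 µL. I can't predict the mutant, but a substantial defect should now be visible. On day ten, count at least 200 cells twice per sample, recording complete tetrads separately from smaller asci.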